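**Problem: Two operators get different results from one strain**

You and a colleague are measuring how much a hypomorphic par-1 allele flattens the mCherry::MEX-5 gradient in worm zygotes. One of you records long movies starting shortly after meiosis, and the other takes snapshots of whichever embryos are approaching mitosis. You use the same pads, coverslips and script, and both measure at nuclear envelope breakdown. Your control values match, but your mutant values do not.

**Check first how old the embryos were when covered.** The movie embryos established polarity while compressed, whereas the snapshot embryos probably did so in the uterus. Early compression can make a weak mutant inconsistent while sparing controls. Measuring at a common stage does not erase that history.

**Adopt one admission rule.** Mount straight after dissection and stage immediately, with fluorescence off. For either genotype, the maternal pronucleus must have begun migrating by the time the coverslip goes on, and the zygote must not be past envelope breakdown. Two stationary pronuclei at opposite ends do not qualify. Replace young or doubtful embryos with a new dissection instead of waiting for them.

**Test the explanation.** It is based on just one par-1 allele. Have one person prepare both early and late mounts, then compare the mean and spread of background-corrected anterior/posterior ratios at breakdown.

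**If you need the early movies,** this rule cannot provide them. Try spacers thicker than the embryo, and validate the resulting ratios against late mounts.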